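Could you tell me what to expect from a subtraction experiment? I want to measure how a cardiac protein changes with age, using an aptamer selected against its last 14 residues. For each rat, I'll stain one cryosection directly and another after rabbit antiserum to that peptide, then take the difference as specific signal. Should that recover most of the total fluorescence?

Your calculation defines background as whatever survives a competitor. That works when the competitor excludes the probe from every true site. Where the two can sit side by side, real signal ends up in the background term and is subtracted away.

Your peptide is long enough for two epitopes. Immunisation may have yielded antibodies to just one, and nothing obliged the aptamer to pick the same one. If they overlap, the difference could be most of the total. If they don't, it could be almost zero in a heart full of the protein, and you would underestimate its abundance or blame the aptamer.

So don't count the remainder as off-target until you've tested it. Bind the antiserum to protein A beads and incubate half with 3 µM peptide for an hour. Wash three times, offer both halves 1 µM aptamer, wash again, and quantify the eluted aptamer by qPCR. Clear enrichment with peptide, absent on pre-immune beads, would indicate that antibody and aptamer fit together.

Also stain with 250 nM aptamer pre-incubated with a 50-fold molar excess of recombinant target, keeping the protein present throughout. Specific staining should fall, while that of an unrelated aptamer should not. If both checks come out that way, keep the aptamer and abandon the antiserum subtraction.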